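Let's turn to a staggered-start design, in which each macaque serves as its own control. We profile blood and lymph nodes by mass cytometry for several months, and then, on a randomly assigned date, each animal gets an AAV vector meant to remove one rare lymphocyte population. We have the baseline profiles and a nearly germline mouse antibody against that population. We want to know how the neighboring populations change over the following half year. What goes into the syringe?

Immune rejection of a vectored antibody tends to increase with its distance from germline. The famous disappointments, the HIV broadly neutralizing antibodies, are extremely far from theirs, so they may tell you little about our mouse antibody. Assume the worst, and you pay for it. Start immunosuppression at dosing, and every before-and-after difference could be a drug effect. Graft the frameworks, and you may lose affinity.

So try the straightforward molecule, which can keep cells depleted for many months. Keep the mouse variable domains, add tagged rhesus IgG1-LS constant regions, and place three miR-142 target sites after the coding region. Inject seronegative animals with AAV9 at six muscle sites, totaling 3 × 10^12 genome copies per kilogram, and give no immunosuppressants.

Save one cytometry channel for the tag, so that coated cells can't pass for missing ones. Experience here is still slight, so watch a few animals for the half year first. Expect a little anti-drug antibody. You revisit the design when it climbs, your antibody disappears and the population returns.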